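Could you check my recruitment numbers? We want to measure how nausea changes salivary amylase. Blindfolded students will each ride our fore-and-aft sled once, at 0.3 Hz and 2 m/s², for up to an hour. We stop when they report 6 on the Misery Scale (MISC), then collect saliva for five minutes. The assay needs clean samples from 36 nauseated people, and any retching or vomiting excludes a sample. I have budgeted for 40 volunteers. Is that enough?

Recruiting 40 allows for people who never become nauseated, but wrongly assumes that stopping at mild nausea protects every sample. Retching or vomiting can follow within 30 seconds, even after steady ratings. Expect this in roughly a quarter of people over repeated rides, and plan on 6–25% for single rides.

Calculate recruits as usable samples / [fraction reaching 6 × (1 − risk)]. With about nine in ten reaching 6, the upper risk gives 36 / (0.9 × 0.75), or 54 volunteers after rounding up. Your 40 might yield only 27 samples.

Describe vomiting as expected in the consent form, and arrange bags and cleaning for about a dozen cases. Have riders announce changes immediately, and never prolong a ride because it looks stable. If vomiting is unacceptable, stop at 5 or higher, an untested precaution that also changes your question to symptoms before nausea.

These rates rest on thin evidence, mostly from susceptible young men. Pilot the procedure, record events throughout saliva collection, and revise the budget accordingly.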